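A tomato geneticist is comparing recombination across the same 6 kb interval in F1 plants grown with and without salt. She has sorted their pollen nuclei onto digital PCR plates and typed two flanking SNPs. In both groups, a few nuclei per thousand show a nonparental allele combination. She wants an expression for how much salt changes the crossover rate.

Dividing the raw rates would understate any change. Each rate, measured as recombinants per genotyped nucleus, includes false calls that may be as common as crossovers.

With true rates x and y and background b, the observations are approximately T = x + b and C = y + b. Their ratio approaches one as b grows.

Pollen mixed from both inbred parents contains no true recombinants, so typing it alongside measures b. Hence x/y = (T − b)/(C − b).

Report both ratios, propagating uncertainty from all three counts. Findings differ between laboratories, so check b in every run.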